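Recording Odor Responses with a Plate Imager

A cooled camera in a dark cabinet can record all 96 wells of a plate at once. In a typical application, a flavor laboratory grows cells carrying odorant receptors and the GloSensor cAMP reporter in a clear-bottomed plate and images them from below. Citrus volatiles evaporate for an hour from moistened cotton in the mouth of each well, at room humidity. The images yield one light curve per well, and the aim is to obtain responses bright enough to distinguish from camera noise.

Each well should contain 50 µL of substrate-containing medium throughout imaging. Dispense this amount uniformly, controls included, and confirm that the cotton does not touch it.

Shallower liquid appears to promise brighter images, since diffusion time falls with the square of depth. That calculation describes only the arrival of odorant. Light production also requires healthy cells and sufficient substrate, and either may be compromised in a thin film. At 20 µL, the response may be only around one third as large. Replacing a plate reader with a camera changes how photons are collected, but leaves these conditions inside the well unchanged.

Because support for 50 µL is limited and the best volume could be greater, calibrate the imager as follows.

1. Prepare stimulated and unstimulated wells at 10 µL intervals on both sides of 50 µL, as clearance permits.
2. Subtract the corresponding unstimulated signal in each frame.
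3. Scale the differences so that the 50 µL peak equals 100%.
4. Compare peaks from three or more independent runs.

Recalibrate if the cabinet is later humidified, the exposure becomes very brief, or the reporter changes.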